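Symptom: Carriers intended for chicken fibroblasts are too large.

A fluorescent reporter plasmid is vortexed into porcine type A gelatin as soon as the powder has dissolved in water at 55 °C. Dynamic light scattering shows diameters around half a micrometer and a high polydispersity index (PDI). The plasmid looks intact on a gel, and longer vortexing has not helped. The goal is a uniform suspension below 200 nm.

Likely cause: The gelatin is too hot when it meets the DNA. Assembly at 55 °C can more than double the diameter and greatly broaden the distribution, even with vigorous mixing.

Remedy: After dissolving the gelatin, hold it and a 100 µg/mL plasmid solution at 37 °C until both reach that temperature. Use purified water near pH 6. Add the DNA to an equal volume of gelatin and vortex at full speed for one minute. Gelatin at 3 mg/mL gives a 30:1 mass ratio.

If the particles remain large: Measure size, PDI and zeta potential at ratios from 20:1 to 100:1. Neutral complexes clump, so select a measured ratio just off neutrality that gives 150–200 nm and a PDI near 0.2.

Before use in medium: Stabilize the finished particles with four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. This avoids crosslinkers that could react with the DNA.

Limits: The evidence covers few conditions, so recheck temperature and ratio whenever the gelatin or buffer changes.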